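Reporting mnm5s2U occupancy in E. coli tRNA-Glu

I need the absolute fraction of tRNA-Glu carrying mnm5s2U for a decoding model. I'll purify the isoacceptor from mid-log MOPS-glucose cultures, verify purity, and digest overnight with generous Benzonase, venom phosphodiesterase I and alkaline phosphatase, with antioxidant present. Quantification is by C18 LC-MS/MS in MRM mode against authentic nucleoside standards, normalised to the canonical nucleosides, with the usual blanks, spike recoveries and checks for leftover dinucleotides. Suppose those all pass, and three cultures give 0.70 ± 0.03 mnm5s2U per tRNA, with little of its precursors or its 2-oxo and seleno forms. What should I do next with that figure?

Before that number goes into a model, consider what the other 30% would be. Every tRNA-Glu molecule has a residue at position 34. Thiolation and side-chain installation proceed largely independently, so incomplete modification should leave appreciable s2U, mnm5U or their relatives. You see little of those. Plain uridine would be hidden among the canonical nucleosides, but it would require nearly a third of the molecules to escape both pathways while almost none escaped just one, which is odd for healthy mid-log cells.

The ordinary analytical explanations are mostly covered. Your purity check argues against dilution by other RNA, the dinucleotide check against incomplete cleavage, and spike recovery against suppression or loss of the free nucleoside. A standard containing unaccounted water or salt would make the result too high, so that doesn't fill the gap either. Agreement among three cultures shows only that whatever happens is reproducible.

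What survives is that MRM detects only the forms you ask for. SelU can geranylate this sulfur, producing a much greasier nucleoside that could stick to plastic or elute beyond your gradient, though I would expect that to be a minor share. Desulfuration can also give a 4-pyrimidinone, distinct from the 2-oxo product, and could occur during isoacceptor purification, before a digest spike sees anything. An unlisted derivative would be equally invisible. These possibilities mean different things for decoding, because some exist in the cell and others began as perfectly good mnm5s2U.

I would hold 0.70 as the amount recovered and run one RNase T1 digest of the same purified tRNA by full-scan, high-resolution LC-MS, with a gradient extended for hydrophobic species. The anticodon fragment keeps position 34 attached to an identifiable sequence, so unmodified uridine and unexpected masses both become visible. If roughly 30% really is unmodified, use your figure. I think that is the less likely outcome, although I can't tell you which form accounts for the remainder, and the model should wait for that answer.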